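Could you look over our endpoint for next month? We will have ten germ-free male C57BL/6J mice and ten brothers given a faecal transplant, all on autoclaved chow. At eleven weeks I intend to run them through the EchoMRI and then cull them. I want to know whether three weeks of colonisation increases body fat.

Plan on weighing dissected fat. Germ-free scan values drop unpredictably, sometimes by half, after death and removal of the enlarged caecum. The machine probably mistakes some caecal contents for fat, though death and dissection could also move the number.

Weigh each culled mouse yourself, then take out and weigh its caecum, which would give away the group. Pass the coded carcass to a blinded colleague to dissect interscapular brown, inguinal white and visceral white fat using fixed landmarks. Compare each depot in grams, and use this index of adiposity as your main endpoint.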